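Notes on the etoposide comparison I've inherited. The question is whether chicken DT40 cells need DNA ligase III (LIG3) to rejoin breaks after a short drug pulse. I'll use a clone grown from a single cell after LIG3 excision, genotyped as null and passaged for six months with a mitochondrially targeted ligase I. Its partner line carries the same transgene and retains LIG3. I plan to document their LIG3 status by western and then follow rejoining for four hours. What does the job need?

The usual approach is to let the blot say which culture has the enzyme. Its flaw is that a band does not prove activity. Just after conditional LIG3 deletion in DT40 cells, extract ligation collapses by days 2 to 3 while the band is only starting to fade. Anyone waiting for an empty lane runs into apoptosis around day 4.

With a fresh deletion, I would therefore time depletion by plasmid joining and measure repair on days 3 to 3.5. Since labs differ on that mismatch, I would also check it by blotting and assaying the same extracts.

But my clone has been dividing without the gene for six months. Whatever makes a band outlast activity, there has to be some protein left from before excision, and that was degraded or diluted away hundreds of generations ago. The mitochondrial ligase keeps these cells alive, so I have no approaching wave of death to beat either. The ordinary plan is right.

First, I'll grow both lines to similar densities in log phase.

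Second, I'll blot equal amounts of lysate for LIG3 with a loading control, expecting a band in the partner and none in the null.

Third, I'll give both lines the same etoposide pulse, keeping a vehicle sample of each.

Fourth, I'll wash out the drug and collect cells immediately and at intervals over four hours.

Fifth, I'll measure remaining breaks by pulsed-field electrophoresis, subtract the vehicle background and express each value relative to that line's starting damage.

Finally, I'll compare the curves across three independent runs. That tells me what losing LIG3 does in cells sharing this transgene.

I'll run the western on Tuesday as my record of LIG3 status and start the drug pulses on Wednesday.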